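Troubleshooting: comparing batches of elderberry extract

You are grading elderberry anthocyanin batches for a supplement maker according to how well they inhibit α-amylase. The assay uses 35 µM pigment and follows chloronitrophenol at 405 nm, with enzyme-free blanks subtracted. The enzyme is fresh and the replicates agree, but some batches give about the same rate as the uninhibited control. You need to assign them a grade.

Remeasure those batches by single-injection calorimetry before grading them. Black carrot anthocyanins can boost apparent chloronitrophenol release enough to disguise inhibition, and neither HPLC purification nor enzyme-free blanks reliably prevent it. Elderberry may be unaffected, since blackcurrant inhibition shows up readily by absorbance and findings differ across labs. Check your own material this way.

1. Allow the extract an hour at assay pH. Equilibrate 1 mM substrate (S0) in the cell at 37 °C, with or without 100 µM anthocyanin.
2. Add enzyme in one injection, to roughly 5 nM, using enough for inhibited reactions to finish. Log baseline-corrected power P until it reaches zero.
3. Integrate to find accumulated heat Q and total heat Qtot. Graph v = S0 × P/Qtot against S = S0 × (1 − Q/Qtot). Active batches give lower rates with little change in Qtot.
4. Compare batches with a commercial reference inhibitor at equal concentration, then repeat at 35 µM to rule out a dose effect.

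Grade by calorimetry if it alone detects inhibition at 35 µM. A batch that is negative by both methods may really be inactive at that dose.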